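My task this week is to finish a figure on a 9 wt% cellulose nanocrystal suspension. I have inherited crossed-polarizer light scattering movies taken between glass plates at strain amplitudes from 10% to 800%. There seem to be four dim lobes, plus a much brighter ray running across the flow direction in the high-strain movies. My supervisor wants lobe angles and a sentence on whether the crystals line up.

Fitting the strongest peaks would just give me that ray, and it might come from the glass. Its arrival at high strain proves little, since plate travel and sample birefringence both change with strain.

What I need most is a set of sample-free frames at lower-plate angles covering the full excursion, with the movies' beam position, polarizers, exposure, and gain. I will turn the top plate as well. A lone frame could land on clean glass, and I have no good evidence for how likely trouble is on our rig.

If the ray appears, I will clean and rerun. For any leftover artifact, I will size sectors from the blanks, omit those pixels from every movie, and say so in the caption. Then I can profile intensity around one band of q = (4π/λ)sin[arctan(r/L)/2] beyond the beam stop, with λ the wavelength, r the screen radius, and L the distance from sample to screen. All four lobes must recur, sit in pairs about 180° apart, and stay put when I adjust the mask slightly. Otherwise, I will call them unresolved.

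If every blank is clear and the ray follows strain after cleaning and reloading, it stays in as micron-scale structure. The sentence about crystals still needs birefringence or X-ray data.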